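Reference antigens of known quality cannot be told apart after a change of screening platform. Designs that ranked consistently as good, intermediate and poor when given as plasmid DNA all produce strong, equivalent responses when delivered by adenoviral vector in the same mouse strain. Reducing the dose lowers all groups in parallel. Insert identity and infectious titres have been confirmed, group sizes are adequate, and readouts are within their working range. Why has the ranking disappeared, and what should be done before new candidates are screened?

The likeliest explanation is that the designs differ in something that limits DNA vaccination but not adenoviral vaccination. Plasmid delivers little antigen with weak innate stimulation, so improvements in expression, stability or targeting matter greatly. Adenovirus supplies abundant antigen per transduced cell and its own adjuvant effect and CD4 help. Lowering the dose may reduce the number of transduced cells while leaving each well supplied. This is unproven, but would explain the parallel fall. That fall also argues against a simple ceiling on the response.

A second possibility is a change in the route of priming, since the platforms may depend differently on direct presentation and cross-presentation. A third is that differences remain in memory or function but are missed by peak magnitude.

I would pause screening and work with the reference set:

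1. Decide which platform the final vaccine will use. If it is DNA, screen with DNA. If only adenoviral performance in mice matters, the equivalence may be real and the old ranking irrelevant. Otherwise, compare tied designs in a weaker format before dropping any. Your DNA assay already provides one. Alternatives are low-dose mRNA or, for antibodies, adjuvanted protein, dosed to give responses above background but clearly below the adenoviral level.
2. Compare expression and, where possible, epitope presentation from DNA and adenovirus in vitro. Use a low multiplicity of infection so that most transduced cells receive one vector. Convergence only with adenovirus supports the first explanation. If the designs should act on human antigen-presenting cells, also compare the vectors in monocyte-derived dendritic cells, paired within about six donors, since mouse cells may miss the gain.
3. Reduce antigen per cell by rebuilding the good and poor references with a weaker promoter, keeping the vector dose constant. If they separate in mice, confirm that the intermediate falls between them.
4. With the existing vectors, measure avidity by peptide titration, subdominant epitope responses and memory at six to eight weeks. Add a challenge if protection is the goal.

Resume only when an assay reproducibly separates the references in a way that matters for the intended vaccine, and include good and poor references in every run. Check that winners from a weaker format or weakened vector are no worse in the final one, and test any benefit there directly. If no adenoviral assay separates the references, use DNA for ranking, and also weigh epitope coverage, genetic stability and yield when choosing adenoviral candidates.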